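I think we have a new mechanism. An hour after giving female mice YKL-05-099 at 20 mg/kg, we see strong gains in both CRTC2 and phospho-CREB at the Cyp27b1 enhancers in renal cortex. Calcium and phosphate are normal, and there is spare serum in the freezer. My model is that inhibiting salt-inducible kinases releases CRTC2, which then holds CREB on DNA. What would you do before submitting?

Submitting now could credit CRTC2 with phospho-CREB that parathyroid hormone (PTH) put there. YKL-05-099 can raise PTH while calcium and phosphate look normal, and PTH drives CREB phosphorylation through protein kinase A.

Thaw that serum and assay PTH. Not every lab sees an increase with these inhibitors, so establish what your dose does. Follow with a series from 30 minutes to 24 hours, covering one and three hours, and measure the suppressor FGF23 too.

The key comparison is the structurally distinct SK-124. Repeat both ChIPs with each drug, matched vehicles and injected PTH. Take the drug groups at one hour and the PTH group at 30 minutes, before its signal collapses. Compare normalized enhancer signals as ratios to vehicle, watching for tiny denominators.

Your model predicts that comparable CRTC2 recruitment will bring phospho-CREB with it. If SK-124 recruits CRTC2 while PTH and phospho-CREB stay flat, and your drug raises both, secondary hormone signaling is likelier. Because the compounds could differ in other ways, finish by blocking PTH signaling and seeing whether the phospho-CREB gain survives.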